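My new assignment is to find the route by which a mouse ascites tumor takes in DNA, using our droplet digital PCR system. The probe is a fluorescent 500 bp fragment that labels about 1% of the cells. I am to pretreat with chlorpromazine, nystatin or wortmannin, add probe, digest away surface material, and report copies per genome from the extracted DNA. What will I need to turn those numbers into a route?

An extract adds together the DNA from every cell. Droplets will count its molecules precisely, but cannot tell me which cells held them. If a drug shut down my 1% completely while letting a similar amount per cell into another 4%, I would read a fourfold increase.

Inhibitors can raise the stripped signal about 5- to 30-fold in tumor cells with uptake this rare. Membrane damage is one candidate explanation. Before naming a route, I need to see whether leakage is small beside normal uptake.

I cannot borrow a trusted panel, as the drugs responsible vary with cell type. I will titrate several per pathway with vehicle controls, treating for 30 minutes at 37°C and washing afterward.

Each tube of 500,000 cells will get 0.1 μg probe in 500 μl additive-free medium, plus an impermeant dye, for 30 minutes at room temperature in the dark. After washing, I will run parallel samples on the flow cytometer to count labeled cells and see how much probe sits in dye-positive cells with drug and with vehicle.

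For PCR, I will digest at 37°C, first with 10 μg/ml DNase and 10 mM MgCl2 for 10 minutes, then with 20 μg/ml proteinase K for 30 minutes. Two washes follow each digestion. Then I will extract, measure probe against a genomic reference, and set those ratios beside the counts.

If dye-positive cells hold much of the probe, I will first try lower doses, substitute drugs or sorting intact cells. If they hold little, I can proceed, unless labeling or copy number has climbed. Then I will strip and image dye-negative cells to see whether the probe is bound or inside.

Any large increase I cannot explain goes into my report as an untested pathway. I will name a route where independent inhibitors repeatedly bring the copy number down.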